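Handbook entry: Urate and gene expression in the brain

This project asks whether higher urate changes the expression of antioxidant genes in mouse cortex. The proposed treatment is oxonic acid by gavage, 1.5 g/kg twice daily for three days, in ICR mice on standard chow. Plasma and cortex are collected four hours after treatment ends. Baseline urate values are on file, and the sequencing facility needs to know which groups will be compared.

1. Establish exposure before booking sequencing. This treatment can leave plasma urate near saline values, so unchanged expression might say nothing about urate. Do not extrapolate from injections. Borrow effect sizes only where species, strain, route, dose, duration, purine intake and collection time agree.

2. Select a regimen that can produce a rise. Including 1.5 g/kg inosine in each dose gives only about 120 µM, the low end of normal for people. Oral potassium oxonate alone, 250 mg/kg daily for seven days, can raise serum urate in male Kunming mice fasted before sampling. If you try it, determine the size and timing of the rise and check for the accompanying kidney injury.

3. Run a pilot, because findings conflict between laboratories and support for either regimen is limited. Include saline and inhibitor alone, plus inosine alone and the combination if applicable. Collect at about one, two, four and eight hours, since one late sample can miss a brief peak.

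4. Calibrate low enough to quantify saline and inhibitor-only samples, as these anchor your comparisons. For the combination, start with a top standard near 300 µM (1 µg/mL is 5.95 µM). Revise both ends after the pilot.

5. Dilute plasma at once in ice-cold 5% perchloric acid to stop enzyme activity, and assay within a day. Make fresh urate stock at about 0.5 mg/mL, because alkaline 5 mg/mL stocks can crystallize during long refrigeration.

6. Measure urate in the cortex itself, since plasma can rise while tissue does not. Keep harvest close to dosing, because plasma returns toward baseline over one to three days.

7. If you used inosine, have the facility compare the combination with inhibitor alone, which accounts for the inhibitor's background effects. Submit the inosine-only group too, to reveal genes responding to the precursor.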